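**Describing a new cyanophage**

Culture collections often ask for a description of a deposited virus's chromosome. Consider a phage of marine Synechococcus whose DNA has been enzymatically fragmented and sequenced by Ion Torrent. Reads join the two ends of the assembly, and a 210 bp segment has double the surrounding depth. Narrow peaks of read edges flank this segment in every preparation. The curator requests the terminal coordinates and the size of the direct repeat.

A library can reveal only the DNA that entered it. When the outermost bases are underrepresented, edge peaks and depth boundaries retreat together, and repeating the preparation can reproduce the error. An Ion Torrent estimate may thus be exact at one terminus and some 75 bp short at the other, a substantial loss for a repeat this small. The effect is sparsely documented and unexplained, so each end must be checked individually.

The check is run-off Sanger sequencing of virion DNA. Place an outward-facing primer within the repeat, 150–250 bp from each candidate, and read well beyond the expected end. Each primer binds both repeat copies. When one template ends, the polymerase adds an untemplated A and the signal drops by about half. Take the base before that A as terminal, and recompute the length.

Without these traces, the entry should give 210 bp as a likely minimum and both coordinates as approximate, noting that either could lie roughly 75 bp further out. That distance is not a guaranteed limit and should not be added to the coordinates.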